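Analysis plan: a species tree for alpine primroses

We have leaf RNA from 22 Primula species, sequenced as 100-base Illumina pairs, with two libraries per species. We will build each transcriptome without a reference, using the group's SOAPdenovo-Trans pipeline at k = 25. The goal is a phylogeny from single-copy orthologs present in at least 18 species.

Ortholog occupancy depends on assembly completeness, so read cleaning will be matched to the assembler. Customary gentle trimming slightly benefits Trinity and Trans-ABySS, but can roughly halve conserved gene recovery in SOAPdenovo-Trans at this k, leaving few shared loci.

Raw reads will be corrected with Rcorrector, then passed through Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. We accept losing around a quarter of them.

Because Q15 is a starting point drawn from limited evidence, two species will first be assembled after both light and strict trimming. Their strictly trimmed reads will also go through Trinity and through SOAPdenovo-Trans at k = 21 and with multiple k-mers, settings at which it can equal or surpass Trinity. We will choose by BUSCO recovery, complete open reading frames and the fraction of reads mapping back, checking multiple-k assemblies for reduced contiguity and accuracy.

Pooling each species' libraries will be compared with merging and clustering separate assemblies, using complete and duplicated BUSCO counts. Ortholog inference will begin once these choices are fixed.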